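When you retarget PINK1 to study mitochondrial signaling, it is unsafe to read abundance at mitochondria as activity. In cultured human cells, PINK1 held on the outer membrane by an OPA3 anchor accumulates yet gives no detectable ubiquitin or Parkin phosphorylation, even after depolarization. Results differ between labs, however, and some find that this fusion recruits Parkin.

For activatable retargeted PINK1, fuse the HSP60 presequence, residues 1–27, to PINK1 residues 111–581. This fusion still needs depolarization, and then gives roughly wild-type phosphorylation. Keep everything from Ile111 onward, because HSP60 fusions starting later express normally but fail to activate. Express the construct in PINK1-knockout cells, and start with 10 µM CCCP for 3 hours. Isolate mitochondria in cold buffer containing phosphatase and protease inhibitors and 200 mM chloroacetamide. Blot separately for PINK1, its Ser228 autophosphorylation and phospho-Ser65 ubiquitin, since even abundant, autophosphorylated PINK1 can fail to phosphorylate ubiquitin.

Activation depends on PINK1 engaging TOM, the outer membrane import complex. Presequence mutations that weaken TOM binding reduce activation. Disruptive mutations in the N-terminal helix, which starts at Ile111, or in the C-terminal extension cause loss of both TOM association and activity. Structural prediction and evidence from insect PINK1 suggest that these two regions pack together. The anchored fusion may fail because it bypasses TOM. Alternatively, the anchor may distort the helix or misorient the kinase, in which case a linker or another anchor might work. The HSP60 fusion works under either explanation.

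Check the anchored fusion in your own knockout cells by blotting PINK1 and phospho-ubiquitin beside wild type, kinase-inactive D384A and the HSP60 fusion, with and without CCCP. If the controls work and it is abundant but silent, use the presequence; if it signals, titrate it to depolarized wild-type levels and treat it as active in your system if the signal persists.

The anchor failure applies to OPA3 in Flp-In T-REx HEK293 cells, so treat other anchors and cell types as open questions. Presequence-driven activation holds in more than one human cell line, and the OTC and F1-ATPase beta presequences also work. Import and an intact helix do not guarantee activity, though: PINK1's own residues 1–34 deliver the same fragment without supporting activation.

By default, retarget PINK1 with the HSP60 presequence, keep it intact from Ile111 onward, depolarize the cells, and judge activity by phospho-ubiquitin.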